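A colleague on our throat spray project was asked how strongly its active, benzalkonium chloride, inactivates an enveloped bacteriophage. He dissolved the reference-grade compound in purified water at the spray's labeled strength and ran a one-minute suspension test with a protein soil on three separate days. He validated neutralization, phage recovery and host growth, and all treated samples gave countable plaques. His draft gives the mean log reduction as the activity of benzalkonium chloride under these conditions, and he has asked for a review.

The first thing to establish in a claim about an active ingredient is what went into the tube. When the sample is a finished product, its other ingredients may inhibit a cationic surfactant, with aromatic or hydrophobic anions being the leading suspects. The result then describes the formulation and may badly understate the active. Here the sample was the reference compound dissolved in water. None of the spray's excipients were present, so his attribution is correct.

The standard analysis applies. Each day's reduction is log10(control titer / treated titer), with the control carried through the same soil, neutralizer and dilutions. The three values can be averaged and given with their standard deviation. Because every treated sample was countable, these are estimates and need not be written as lower bounds. His validation also shows that killing stopped on time and that carryover did not harm the host bacteria.

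I would approve the draft. The final version should list the phage, final concentration, pH, temperature, soil load and contact time beside the result.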